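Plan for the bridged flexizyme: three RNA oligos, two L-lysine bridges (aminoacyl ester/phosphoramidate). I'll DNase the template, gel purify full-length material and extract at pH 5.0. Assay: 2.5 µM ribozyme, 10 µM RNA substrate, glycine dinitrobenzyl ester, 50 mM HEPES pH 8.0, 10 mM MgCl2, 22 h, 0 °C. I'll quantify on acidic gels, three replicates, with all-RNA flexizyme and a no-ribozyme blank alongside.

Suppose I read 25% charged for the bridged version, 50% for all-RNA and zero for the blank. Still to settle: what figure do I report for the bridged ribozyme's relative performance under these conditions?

With 10 µM substrate, 25% and 50% charging correspond to 2.5 and 5 µM product, or one and two net products per ribozyme. Exactly one equivalent might suggest that the bridged version stalls after a single turnover. However, flexizyme holds its substrate through only a few base pairs, so exchange should be fast relative to 22 hours, and the all-RNA result shows that turnover is possible. The glycine ester, at the usual millimolar concentration, exceeds the RNA by hundreds of times.

Bridge hydrolysis is the next concern, since each ribozyme contains two esters and sits at pH 8.0. Explaining the whole deficit would require roughly half the molecules to be broken on average, implying a half-life of about a day or less for each bridge. The phosphoramidate removes the protonated alpha-amine that makes ordinary aminoacyl esters so labile, and at 0 °C a half-life of many days is more plausible. Cold extraction at pH 5.0 is also reasonable, and gel purification removes fragments beforehand. Any modest loss during incubation is part of performance under these conditions.

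Finally, the glycyl-RNA product does hydrolyse appreciably over such an incubation, so either reaction may be approaching a plateau. The same product decays in both tubes, which leaves the yield comparison fair but prevents reading it as a ratio of rate constants.

The figure to report is therefore 50% of the all-RNA aminoacylation yield, with no blank correction needed. It should be stated as 25% versus 50% charged after 22 hours at 0 °C and pH 8.0, with 2.5 µM ribozyme and 10 µM substrate.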